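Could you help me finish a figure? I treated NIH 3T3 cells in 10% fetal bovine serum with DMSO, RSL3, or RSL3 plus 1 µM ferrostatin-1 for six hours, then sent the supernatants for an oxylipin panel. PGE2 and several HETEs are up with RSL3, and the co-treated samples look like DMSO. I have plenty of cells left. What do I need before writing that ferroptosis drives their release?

You need a repeat that includes ferrostatin-1 by itself. The drug can lower prostaglandin release in healthy fibroblasts, so your co-treated wells could match DMSO while sitting well above their proper baseline.

Run your three groups alongside ferrostatin-only wells and medium incubated without cells. Keep serum and timing identical, use independent repeats, and record cell counts and death.

First compare ferrostatin alone with DMSO. If the difference is negligible, your reading of the rescue stands. Then fit a two-way ANOVA to log concentrations and examine the RSL3-by-ferrostatin interaction. You want the RSL3 fold change with ferrostatin present to be close to one and clearly smaller than without it. Similar fold changes leave dependence unresolved. Give confidence intervals and absolute values, and confirm that the ferrostatin-only samples are quantifiable.

Call a lipid released only if RSL3 wells exceed both DMSO and cell-free medium. Your HETEs might be serum lipids that dead cells no longer remove.

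Confirm with erastin and with FSP1 overexpression against its own uninduced baseline. Meanwhile, write that co-treatment kept PGE2 at untreated levels, but that basal suppression was not excluded.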